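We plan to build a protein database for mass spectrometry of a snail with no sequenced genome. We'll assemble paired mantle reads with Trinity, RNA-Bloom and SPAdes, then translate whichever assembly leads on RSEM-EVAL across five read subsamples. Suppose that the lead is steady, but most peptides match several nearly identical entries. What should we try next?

Your five comparisons change the reads while keeping the same judge. Repeats say nothing about a choice that they all share, so a ranking can look much firmer than it is. Protein simulators meet this when they compare physical models through repeated runs of one protein: the error bars are tight, yet another protein may favour another model.

Your fixed choice is RSEM-EVAL, which happens to have a known leaning. Despite its size penalty, it tracks completeness and tolerates heavy duplication and misassembly. It could pick a bloated assembly five times over, leaving you to blame the ambiguous peptides on snail gene families. TransRate prefers correct, lean assemblies, forgives fragmentation, and can give almost the opposite order.

Labs don't all see that conflict, so first check your candidates under both scores, with identical reads and a 200-base minimum. Then count complete BUSCOs (conserved genes expected in single copy) and known proteins covered almost entirely by one contig. Among similarly complete candidates, take the one with the fewest duplicated BUSCOs and uncovered bases. If only redundant ones are complete enough, cluster them and evaluate again. Accept the clustering if duplication falls and complete genes remain, even if RSEM-EVAL worsens.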